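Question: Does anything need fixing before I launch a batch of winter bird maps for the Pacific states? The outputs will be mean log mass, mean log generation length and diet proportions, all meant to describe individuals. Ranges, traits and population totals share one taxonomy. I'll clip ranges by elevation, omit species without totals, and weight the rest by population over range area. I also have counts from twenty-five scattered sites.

Best answer: Mismatched species names commonly wreck such batches, but a shared taxonomy takes care of that.

You are, though, applying one approximate correction to every output without asking whether each needs it. An unweighted mean is biased only to the extent that common members differ from rare ones. If they hardly differ, an approximate correction mostly contributes its own inaccuracy.

For mass and generation length, common and rare winter birds at a North American site do hardly differ. Your range-wide densities will probably promote the wrong species, and you're discarding real community members to use them. Across the batch, expect mostly lower R² against ground counts, although the slopes for mass and generation length may improve.

Put the omitted species back and weight each of the S species in a cell by 1/S. For most metrics this matches count-weighted values at least as well as population over area. Then decide metric by metric, because exceptions exist. Hold out distant sites, calculate observed values from effort-corrected counts, and regress mapped on observed under each scheme, noting R² and slope. Repeat with the species sets made identical, and use population weights only for outputs that they demonstrably improve.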